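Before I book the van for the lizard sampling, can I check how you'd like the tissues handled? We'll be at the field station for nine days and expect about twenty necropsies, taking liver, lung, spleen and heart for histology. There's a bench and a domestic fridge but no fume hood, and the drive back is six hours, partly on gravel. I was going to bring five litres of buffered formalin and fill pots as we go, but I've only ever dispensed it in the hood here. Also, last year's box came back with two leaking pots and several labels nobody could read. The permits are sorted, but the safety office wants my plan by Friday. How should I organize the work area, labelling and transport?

Pre-fill screw-cap pots in your hood and leave the bulk formalin behind. Take about 25, one per lizard plus spares, allowing ten volumes of fixative to one of tissue.

- Dissect at the bench, slicing tissues to 5 mm or less. Open pots briefly outdoors over a tray, wearing nitrile gloves and goggles.
- Store pots shaded at room temperature, since refrigeration slows fixation.
- Put a pencilled card inside each pot and a matching solvent-resistant label outside.
- Leak-test the pots upside down beforehand. Transport them upright, individually bagged with absorbent, in a sealed crate strapped down outside the passenger compartment.

For Friday, list your total volume, attach the safety data sheet, and include eyewash, a formaldehyde spill kit and the return of all waste.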